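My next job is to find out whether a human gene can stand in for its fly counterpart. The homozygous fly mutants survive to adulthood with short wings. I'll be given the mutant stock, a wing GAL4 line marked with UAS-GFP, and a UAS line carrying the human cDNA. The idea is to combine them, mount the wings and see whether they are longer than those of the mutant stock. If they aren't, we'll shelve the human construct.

A negative result would end this project, so I need it to mean something. As proposed, my test flies would differ from the mutant stock by a driver chromosome and a reporter as well as the human gene. Driver chromosomes can aggravate a mutant phenotype, as happens in the larval nervous system, and that is reason to guard against it in wings. If this one took away about as much length as the human protein restored, I'd shelve a construct that works.

The essential extra cross gives me homozygous mutants with one copy of that very driver chromosome and UAS-GFP, without the cDNA. I'll call their mean wing length D, that of matching flies with the cDNA R, and that of wild type W. I'll compare flies of one sex, raised alike.

The gain is R − D, and the share of the deficit recovered is (R − D)/(W − D). Mutants with the cDNA alone will cover leaky expression.

My recommendation on the construct will rest on R − D and its confidence interval.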